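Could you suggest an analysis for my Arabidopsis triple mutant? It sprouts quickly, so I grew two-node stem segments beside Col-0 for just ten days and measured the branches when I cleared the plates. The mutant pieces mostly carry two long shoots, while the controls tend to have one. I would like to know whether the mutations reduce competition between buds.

Repeat the assay, measuring both buds daily, because your final lengths cannot settle this. Even within ten days, one branch can dominate, stop, and be matched by the bud it had suppressed. The usual score, longer length divided by total length, then sinks toward 0.5 despite strong inhibition.

For each segment, graph upper against lower bud length and connect the days. Simultaneous growth follows the diagonal, whereas catch-up hugs an axis before bending inward. Compare how often each occurs in mutant and Col-0. Claim reduced competition only if the mutant's buds more often elongate together.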